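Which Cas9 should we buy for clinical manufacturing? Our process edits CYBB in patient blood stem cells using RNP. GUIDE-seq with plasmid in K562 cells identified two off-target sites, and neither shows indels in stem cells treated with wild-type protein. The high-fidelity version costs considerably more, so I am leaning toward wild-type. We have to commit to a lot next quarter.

Those two negatives can't settle the purchase. K562 discovery may miss sites that RNP edits in stem cells, even though plasmid is generally less specific. The frequency of such misses is uncertain, so test your guide.

Predict genome-wide sites with three or fewer mismatches over the PAM-proximal 19 bases, add your two, and deep-sequence them all in stem cells at the clinical dose against matched controls. If editing recurs across donors, choose high-fidelity Cas9, provided it lowers those signals while preserving correction and viability. If everything stays at background, wild-type is defensible.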